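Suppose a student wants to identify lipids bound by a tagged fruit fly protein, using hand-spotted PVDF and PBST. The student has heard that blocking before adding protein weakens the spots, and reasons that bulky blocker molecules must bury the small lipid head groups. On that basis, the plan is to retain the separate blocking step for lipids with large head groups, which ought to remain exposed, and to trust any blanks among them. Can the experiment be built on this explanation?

The effect is real, but the explanation is only a possibility. Blocker that arrives first may cover head groups, or the preliminary soak may instead wash lipid off the membrane. In the second case, a large head group would offer no assured protection. Head group size therefore cannot tell the student which blanks to trust.

Fortunately, the remedy is the same under either explanation. On hand-spotted PVDF, blocking and then adding protein for an hour can leave spots faint, erratic or absent. A single 1.5-hour incubation with both gives clearer, more repeatable spots while negative controls remain blank. The two schedules also differ in protein incubation time, which could explain some of the improvement, although bench experience suggests that extra time matters little.

To carry out the assay, dissolve each lipid in a volatile solvent such as 65:35:8 chloroform:methanol:water. Prepare tenfold dilutions from 10 to 0.01 mg/mL, spot 0.5–1 µL of each, and dry for 30–60 minutes. Include a solvent spot and nonbinding lipids, and arrange parallel tests of a known binding pair and an unrelated protein bearing the same tag.

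Next, prepare fresh 3% BSA or 5% skimmed milk in PBS with 0.1% Tween 20 (PBST), and mix in the fly protein at 1–5 µg/mL. This mixture should be the first buffer the dried membrane touches. Rock for 1.5 hours at room temperature, then wash four times for 10 minutes in PBST. Apply primary antibody and then HRP-conjugated secondary, each in blocking buffer for one hour at room temperature, repeating the washes after each. Detect by chemiluminescence without saturating the image. Weak spots are best strengthened by raising the lipid concentration.

The student should use the combined incubation for the entire panel, whatever the head group, and confirm new interactions by liposome sedimentation or microscale thermophoresis, since both overlay formats can give false positives.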